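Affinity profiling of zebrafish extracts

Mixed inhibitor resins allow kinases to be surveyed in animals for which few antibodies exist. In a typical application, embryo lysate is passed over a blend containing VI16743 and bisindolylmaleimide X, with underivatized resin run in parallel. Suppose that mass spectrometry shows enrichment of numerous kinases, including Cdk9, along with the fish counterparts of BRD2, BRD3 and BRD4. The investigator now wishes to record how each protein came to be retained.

The three bromodomain proteins should be recorded as putative direct binders, with indirect capture not excluded. Structurally unrelated kinase inhibitors, including both in this blend, enrich the family together. The likely site is the bromodomain acetyl-lysine pocket, which can accept compounds bearing no familiar mimic of acetyl-lysine.

An interaction map would instead suggest capture through Cdk9. However, a broad resin retains that kinase in any case, and only BRD4 among the three has the C-terminal motif that recruits it. Partner capture is convincing when BRD4 accompanies Cdk9 and cyclin T while BRD2 and BRD3, though detectable in the lysate, remain unenriched.

Evidence for these two ligands is limited to enrichment, so the assignment must be tested in the fish extract. Prepare separate concentration series of the free ligands, a BET bromodomain inhibitor, and MgATP or a selective Cdk9 inhibitor. Free ligands demonstrate specificity alone. A direct binder should yield to the BET inhibitor and remain when the kinase is displaced, whereas a passenger should follow the kinase's displacement curve.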